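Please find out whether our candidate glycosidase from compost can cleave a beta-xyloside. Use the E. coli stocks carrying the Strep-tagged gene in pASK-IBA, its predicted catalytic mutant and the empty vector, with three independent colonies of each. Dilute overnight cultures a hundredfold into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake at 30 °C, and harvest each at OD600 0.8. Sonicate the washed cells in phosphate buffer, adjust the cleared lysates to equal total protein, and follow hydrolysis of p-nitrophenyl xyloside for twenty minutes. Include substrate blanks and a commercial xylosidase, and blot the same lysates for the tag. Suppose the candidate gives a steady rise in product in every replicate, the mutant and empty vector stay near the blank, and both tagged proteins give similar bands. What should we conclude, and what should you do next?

A steady rise confined to the candidate lysates points to the candidate enzyme, so I need to ask whether anything else could produce that pattern. A host glycosidase should also appear in the empty vector. One induced by the stress of overexpression should appear with the mutant, which makes a similar amount of protein. Spontaneous hydrolysis is covered by the substrate blank, and lysate color or developing turbidity is very unlikely to track one catalytic residue across three independent colonies.

I also wonder about having anhydrotetracycline present from dilution. Continuous expression could slow growth or favor cells that stop producing the protein, but the dose is normal for this vector, the cultures are harvested at the same density, and the blot shows both proteins in the cleared lysates I assayed. Likewise, p-nitrophenol is only partly in its yellow form near neutral pH, which could hide weak activity but cannot create a positive result.

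The mutant might be soluble yet misfolded, so its inactivity does not prove that the altered residue is catalytic. It still ties the activity to the candidate protein, which is what I need here. The remaining risk is overstatement. p-Nitrophenol is a good leaving group, and glycosidases that prefer other sugars can cleave this substrate as a side activity. That limits what I can say about xylan or the enzyme's role in compost, but neither was the question.

I would conclude with good confidence that the candidate cleaves p-nitrophenyl beta-xyloside and that the mutation reduces this activity to near background. The experiment needs no changes or further controls. My next step is to calculate the blank-corrected rates per milligram of lysate protein for each colony and report the positive answer with the progress curves, commercial control and blot.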